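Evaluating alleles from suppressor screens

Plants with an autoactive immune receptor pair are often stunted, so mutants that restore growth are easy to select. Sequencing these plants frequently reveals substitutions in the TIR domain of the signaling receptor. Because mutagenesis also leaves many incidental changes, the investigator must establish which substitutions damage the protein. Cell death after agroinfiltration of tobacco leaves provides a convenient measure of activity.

These substitutions lie in a domain that can often trigger death alone. This matters because an overexpressed full-length pair may remain active despite a TIR defect. First identify a reliably autoactive wild-type fragment. Then test every substitution both in that fragment alone and in the complete receptor with its activating partners. Include wild-type and negative controls, and immunoblot before collapse. Reproducibly reduced death in either format, with normal accumulation, indicates impairment. Only variants active in both are candidate passengers. Fragments might also flag tolerated changes, so check disagreements through crosses.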